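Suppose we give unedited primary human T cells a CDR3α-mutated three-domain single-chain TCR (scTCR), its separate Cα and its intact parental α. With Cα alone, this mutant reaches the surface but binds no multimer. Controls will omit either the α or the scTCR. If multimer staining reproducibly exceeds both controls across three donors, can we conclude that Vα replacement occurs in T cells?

Best answer: Leaky silencing is the usual objection, but your mutant doesn't bind with Cα alone. The design does resemble tests that force an association by supplying a partner and withholding its rivals. Those overstate pairing because the molecules have nowhere else to go. In TCR-negative cells, nearly any lone α rescues an scTCR for that reason, which can condemn a good construct.

That artefact requires missing competitors, and yours are present. Unedited T cells make their own full-length β chains, and you are supplying Cα. Any pairing you see has formed despite both.

So yes, take the result at face value. Borrowing a constant domain cannot repair a silenced CDR3α, and the control without scTCR accounts for parental α pairing with endogenous β. Report the excess staining as Vα replacement that survives competition, and count it against the construct.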